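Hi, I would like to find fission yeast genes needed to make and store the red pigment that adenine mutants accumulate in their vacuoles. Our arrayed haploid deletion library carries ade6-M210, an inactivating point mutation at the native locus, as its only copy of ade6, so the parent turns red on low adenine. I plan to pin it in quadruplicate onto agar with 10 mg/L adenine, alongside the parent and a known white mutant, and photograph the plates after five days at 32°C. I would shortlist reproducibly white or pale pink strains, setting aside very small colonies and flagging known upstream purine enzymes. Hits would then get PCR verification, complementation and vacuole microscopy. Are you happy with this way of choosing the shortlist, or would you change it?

The thing to settle is whether a colony could turn out white with its pigment machinery intact, and whether you would notice.

One route is never making the precursor. From what I know of this pathway, the pigment derives from the intermediate that builds up at the Ade6 step, so an earlier block gives white colonies too. You already flag those enzymes. An unfamiliar regulator of purine synthesis could slip through, but it would be a legitimate gene needed to make the pigment.

Another route is poor growth, since colonies redden only after they have drawn down the adenine and switched on their own synthesis. Five days on 10 mg/L should give most strains ample time, and you set aside the very small colonies, where this ambiguity is worst. That may cost you a few sick vacuolar mutants, but their colour would be hard to interpret anyway. The parent and white control will show whether the plates gave enough contrast.

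The most damaging route would be restored Ade6 activity, because a cell that completes the pathway also looks white. If the colour depended on a silenced but functional ade6 reporter, whole classes of chromatin mutants would imitate your hits. Your only copy is an inactivating point mutant at its native locus, so expressing more of it should not help, and haploids have no second allele to complement it. An occasional revertant or contaminant is possible, and all four pins from that well would share it. However, such a strain would fail the PCR check or stay white when you put the deleted gene back, as would one with an unrelated upstream mutation. It would cost you a little follow-up without becoming a false conclusion.

Finally, colour alone cannot separate making the pigment from storing it, but you want both classes, and the microscopy will begin to sort them. Including pale pink strains also helps catch partial defects where transporters overlap.

I am happy with this way of choosing the shortlist, and fairly confident you should run it unchanged.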